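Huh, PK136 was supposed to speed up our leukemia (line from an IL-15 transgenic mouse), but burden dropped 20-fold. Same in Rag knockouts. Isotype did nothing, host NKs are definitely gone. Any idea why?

Your leukemia is very likely NK1.1 positive, so PK136 is depleting it along with the host NK cells. IL-15 transgenic leukemias typically have an NK or NK-like T cell phenotype. The Rag result argues against a T or B cell explanation, and macrophages can clear antibody-coated cells without NK help.

Fc-mediated clearance is the likeliest mechanism. Less likely, crosslinking NK1.1 harms the cells directly, or the leukemia depends on host NK cells. I would separate these in this order:

1. Stain the line and leukemia freshly recovered from untreated mice for NK1.1. Cells from treated mice can look falsely negative because PK136 masks the epitope, so check those with anti-mouse IgG2a.

2. Check how you measured burden. If your gate uses NK1.1, masking could explain the drop itself. Recount using a congenic marker or reporter, and compare spleen weights.

3. Culture the cells with soluble and plate-bound PK136 or isotype for two to three days. Reduced viable counts suggest direct signaling, while no change favors clearance in vivo.

4. For proof, knock out Klrb1c in the line, if it tolerates editing. Direct targeting predicts that PK136 will no longer reduce burden. If the drop persists with truly negative cells, pursue host NK support.

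To ask your original question, drop the antibody and compare Rag2 knockouts with background-matched Rag2/Il2rg double knockouts. The latter also lack other innate lymphoid cells, so an NK add-back strengthens the result. If you need intact adaptive immunity, use Ncr1-Cre mice with a conditional diphtheria toxin allele, or use your NK1.1 knockout line with PK136.

I would avoid switching to anti-asialo GM1 or anti-CD122, since both may also hit the leukemia. IL-15 knockout hosts are confounded because the line may still need host IL-15. Simply dosing PK136 earlier is also unreliable, because antibody can persist for weeks and NK cells return as it clears.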